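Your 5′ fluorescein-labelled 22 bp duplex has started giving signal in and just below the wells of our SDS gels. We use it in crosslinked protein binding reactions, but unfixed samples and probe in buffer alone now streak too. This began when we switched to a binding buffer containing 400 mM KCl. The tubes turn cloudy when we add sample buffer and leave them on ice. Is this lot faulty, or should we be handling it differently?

The lot is very unlikely to be faulty. Potassium forms poorly soluble potassium dodecyl sulfate with SDS, especially on ice, which explains both the cloudiness and the streaking without protein or crosslinker.

1. Replace the KCl with NaCl, lowering the concentration if binding allows, since high salt also distorts bands.
2. If you need 400 mM KCl, desalt after crosslinking and quenching, before adding SDS. With enough signal, you can instead dilute to below about 50 mM potassium.
3. Keep samples at room temperature after adding sample buffer. Warming and loading promptly may rescue cloudy ones.

To confirm, run probe in your old buffer, the KCl buffer and the NaCl version side by side. Only the KCl sample should cloud and stick. If the old buffer also streaks, send us the gel image and lot number.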